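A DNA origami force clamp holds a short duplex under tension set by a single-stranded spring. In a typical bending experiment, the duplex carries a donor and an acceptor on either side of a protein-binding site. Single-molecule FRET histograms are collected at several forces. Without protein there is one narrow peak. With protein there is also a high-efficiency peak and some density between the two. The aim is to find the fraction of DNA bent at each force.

Before assigning the middle density, measure the same labelled duplex with protein but without origami, under matched conditions. A protein-free control cannot expose background that needs protein and carrier together. If the density is missing from the duplex yet persists on origami across sequences, proteins and forces, including zero, fit it as a Gaussian of fixed area in normalised histograms. Calculate f = A_bent/(A_bent + A_unbent) from the other two areas. If it appears on the duplex, or changes systematically with force or added factors, leave its area free and investigate it.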